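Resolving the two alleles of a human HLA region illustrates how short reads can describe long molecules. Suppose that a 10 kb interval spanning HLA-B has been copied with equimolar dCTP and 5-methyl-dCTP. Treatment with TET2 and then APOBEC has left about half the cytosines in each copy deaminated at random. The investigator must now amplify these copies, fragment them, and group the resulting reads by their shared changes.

Enzymatic conversion avoids the damage that restricts bisulfite-treated templates to about 5 kb, but an intact template does not guarantee a product. At 10 kb, conventional PCR nucleotides may yield almost no full-length DNA. For this reason, 5-methyl-dCTP is used twice. In the initial copying it creates the pattern, and in the PCR after conversion it can make amplification efficient. Its normal pairing with guanine keeps the pattern intact.

A suitable starting reaction contains 100 µM each of methylated and unmethylated dCTP and 200 µM each of the other dNTPs. The long-range polymerase must accept the modified nucleotide and read uracil, and the primer sites must remain predictable after conversion. Each cycle allows 10–15 minutes of extension at 65–68 °C.

The effect is unexplained and has only narrow, qualitative support. Each new assay therefore needs a parallel reaction with conventional nucleotides, with both examined by electrophoresis between cycles 15 and 30. No such requirement has been shown for short libraries or bisulfite-treated DNA. The added methyl groups may also interfere with later restriction digestion or cloning.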